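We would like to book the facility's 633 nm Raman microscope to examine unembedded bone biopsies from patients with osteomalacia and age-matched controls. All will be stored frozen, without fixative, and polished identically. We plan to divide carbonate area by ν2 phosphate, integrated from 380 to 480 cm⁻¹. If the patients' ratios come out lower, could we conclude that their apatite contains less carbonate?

The usual concern with biopsies is that fixation alters the spectrum, but yours will never meet a fixative.

What catches my attention is that your groups differ in the proportion of material surrounding the substance you want to measure. Whenever that material gives signal at the same wavelengths, its abundance can be mistaken for a property of the target. In lifetime imaging of skin cells, for example, keratin's glow resembles that of the protein-bound cofactor NADH, so a change in keratin can mimic a change in metabolism.

Osteomalacic bone has more organic matrix per unit of mineral, and that matrix scatters inside your phosphate window. The patients' denominators would be inflated by a larger fraction, pulling their ratios down even if their apatite were identical to the controls'. A lower value could therefore simply reflect poor mineralisation, and would not establish lower carbonate.

The feature to separate is the matrix shoulder near 393 cm⁻¹, which occupies roughly 380–410 cm⁻¹. Please keep both the mineral area and the baseline anchors clear of it. If background remains after fluorescence correction, draw the line between about 370–378 and 495–505 cm⁻¹. Then fit 375–500 cm⁻¹ with four Gaussians for phosphate and one near 392 cm⁻¹ for matrix, whose area should track amide III. Compare your groups using only the summed phosphate areas as the denominator.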